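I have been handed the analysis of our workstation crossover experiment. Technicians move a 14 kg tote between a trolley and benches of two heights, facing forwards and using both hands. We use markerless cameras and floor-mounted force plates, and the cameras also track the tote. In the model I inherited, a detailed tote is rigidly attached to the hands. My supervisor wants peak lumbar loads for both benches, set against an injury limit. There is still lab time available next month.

What worries me is the handover. Weight passes gradually between bench and hands, but my model carries all of it at once, just when spinal load tends to peak. A welded tote is no better than giving each hand F = −(m/2)(a − g), with m its mass, a its acceleration and g the gravity vector. Either can exaggerate peaks by up to about 25%, making pickup peaks early and placement peaks late.

Since peaks are the whole question, I should use next month's slot to record six-axis handle load cells and ground reactions together. Markers on the tote will let me transform forces, moments and application points into laboratory coordinates. I will apply these as external loads throughout the cycle and remove the tote's mass, so it isn't counted twice.

For the existing recordings, I will find pickup and placement from the tote's vertical trajectory, remembering that it may move before the hands fully support it. Then I will cut each handling phase into quarters and extract early and late peaks separately. Anything in the first or last quarter stays provisional, however repeatable.

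Next I will use the measured ground reactions to obtain the vertical pelvis residual, the force the model invents to stay balanced. Its maximum should be below 5% of peak net external force, and its root-mean-square (RMS) below 5% of RMS net external force. The maximum matters most, because RMS can pass despite a brief spike. Wherever it spikes, I won't trust the spinal load.

I can report mid-phase loads more confidently, though they cannot stand in for the task maximum. I will describe unverified transfer peaks as uncertain in size and timing, and probably high. The injury comparison must await the instrumented trials.

I can't simply subtract 25%. The evidence is thin, concerns simulated resultant force rather than measured compression, and varies between labs. Our own handle data will show whether it applies here.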